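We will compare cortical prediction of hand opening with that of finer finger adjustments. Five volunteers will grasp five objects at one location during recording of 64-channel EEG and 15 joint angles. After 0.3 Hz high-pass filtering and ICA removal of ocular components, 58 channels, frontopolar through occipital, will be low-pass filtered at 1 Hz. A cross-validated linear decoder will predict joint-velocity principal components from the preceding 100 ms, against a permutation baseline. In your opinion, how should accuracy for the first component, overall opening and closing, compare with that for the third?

Let's put rough sizes on the two targets. Opening and closing moves many joints together through tens of degrees and might carry half or more of the velocity variance. The third component might carry 5–10%, making it about a third as large in amplitude. Correlation ignores scale, but a smaller component contains proportionally more measurement noise and trial-to-trial variation. Scalp electrodes also average over centimetres of cortex, favouring activity tied to the whole grasp over fine finger differences.

Now we check the timing. A grasp lasting roughly two seconds puts opening and closing around 0.5–1 Hz, within our band. Adjustments lasting 200–300 ms sit at a few hertz and are largely removed from the EEG. Our 100 ms history covers at most a tenth of a cycle, enough to provide level and slope, but little further detail. This suits the first component and can only handicap faster adjustments.

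Could artefacts overturn the ranking? Eye movements can produce tens to hundreds of microvolts frontally, against a few to ten microvolts of movement-related cortical signal, so some residue may survive ICA. But with every object in one place, gaze should say little about finger configuration. To reverse the order, residual eye or head movement would have to follow the third component preferentially, whereas it more probably follows the overall reach. Shared task timing may raise both scores, so our permutation should preserve trial time courses.

We should therefore expect the first component to be predicted more accurately, with correlations of very roughly 0.5–0.6 against 0.2–0.4 for the third, which may still exceed its baseline. That would show that gross opening is more accessible to slow scalp EEG, without implying that cortex represents fine adjustments less well.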